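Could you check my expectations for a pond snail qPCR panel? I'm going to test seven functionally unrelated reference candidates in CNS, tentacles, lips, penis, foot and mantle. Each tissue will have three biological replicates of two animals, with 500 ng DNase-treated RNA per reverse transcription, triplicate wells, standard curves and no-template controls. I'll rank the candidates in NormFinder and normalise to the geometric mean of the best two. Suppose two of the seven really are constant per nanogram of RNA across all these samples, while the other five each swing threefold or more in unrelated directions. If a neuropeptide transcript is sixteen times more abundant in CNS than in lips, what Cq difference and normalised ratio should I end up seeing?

Let's start with the target. Sixteen is two to the fourth power, so with equal RNA input and a doubling each cycle, we get a CNS curve four cycles ahead of the lips curve. Our two constant genes give the same Cq in both tissues, apart from technical scatter, so their geometric mean leaves that gap intact.

Now we should ask whether the choice of algorithm could hand us the wrong pair. NormFinder models variation within and between tissues, geNorm compares pairwise ratios, and other methods use the spread of raw Cq. They can disagree when candidates are nearly tied, or when several move together and so pass for a stable baseline. Here we have two flat genes and five that swing by at least 1.6 cycles in unrelated directions. Those swings largely cancel in the panel average that NormFinder works against, leaving our flat genes closest to it. They also have the steadiest pairwise ratio and the smallest raw spread. To displace one, a variable gene would have to track the panel average by chance across six tissues, which is unlikely. We should get the same two by any of these methods.

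The other thing we could trip over is efficiency. At 90%, each cycle multiplies product by 1.9, so sixteenfold appears as about 4.3 cycles. If we wrongly assumed doubling, we would report about twentyfold, but our standard curves supply the correction.

So we should see the neuropeptide Cq about four cycles lower in CNS, a reference difference near zero, and a ΔΔCq of about minus four for CNS relative to lips. The normalised ratio should be about 16, per unit of total RNA. As a rough guide, a third of a cycle of scatter would put our measured value between 13 and 20.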